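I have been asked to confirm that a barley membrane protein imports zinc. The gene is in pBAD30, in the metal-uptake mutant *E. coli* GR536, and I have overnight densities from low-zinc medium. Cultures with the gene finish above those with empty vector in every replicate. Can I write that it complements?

Not yet, because my baseline may be dying. GR536 carries prophage ϕ80, and intact pBAD30 promotes lysis. Disrupting the cloning site reduces this, as does removing the host's resistance cassettes, so an irrelevant insert could look helpful. I will add plasmid-free and inactive-insert cultures, read OD600 every six minutes, and inspect linear plots for dips below about 0.25. I will also spot diluted supernatants from that stage onto a sensitive lawn and count plaques. If only the empty-vector culture struggles, the rescue is probably false. My gene must beat a healthy control specifically when zinc is scarce.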